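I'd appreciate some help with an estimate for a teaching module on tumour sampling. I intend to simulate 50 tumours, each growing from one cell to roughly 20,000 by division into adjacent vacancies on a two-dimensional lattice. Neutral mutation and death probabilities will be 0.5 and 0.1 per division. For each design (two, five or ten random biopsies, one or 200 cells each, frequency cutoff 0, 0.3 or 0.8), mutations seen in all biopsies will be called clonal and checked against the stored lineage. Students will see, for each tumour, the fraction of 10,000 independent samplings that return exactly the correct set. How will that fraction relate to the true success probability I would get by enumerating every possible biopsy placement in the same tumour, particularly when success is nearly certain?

For a fixed tumour and design, each placement either succeeds or fails, and enumeration gives the successful proportion, p. Independent, uniform draws from those same placements give a binomial count, so your fraction has mean p and standard error √[p(1−p)/10,000].

A flat lattice does constrain how subclones mix, which could matter when applying the results to real tumours. Here, though, sampling and enumeration use the same simulated tumour, so geometry sets p without creating any gap between them.

The standard error is at most 0.5 percentage points, at p = 0.5, falling to about 0.1 points at 0.99 and 0.03 at 0.999. Very near certainty, failures are approximately Poisson. At p = 0.9999 you expect one failure and will see none about 37% of the time. A perfect score therefore supports p above roughly 0.9997 with 95% confidence.

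Your fraction will be an unbiased, close estimate of the enumerated probability, usually within one percentage point even in the worst case, and much closer when success is nearly certain.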